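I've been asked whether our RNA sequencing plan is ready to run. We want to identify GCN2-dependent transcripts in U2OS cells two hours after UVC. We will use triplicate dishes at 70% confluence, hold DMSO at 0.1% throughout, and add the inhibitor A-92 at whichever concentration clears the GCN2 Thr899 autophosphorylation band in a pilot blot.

Solvent effects on transcription are the obvious worry, but every dish gets the same DMSO. What bothers me is that the dose depends on a marker vanishing. If a sliver of activity can maintain a marker, it will linger long after useful inhibition is reached. Bloodstream trypanosomes come to mind: they can lose most of their mitochondrial ATPase and still grow normally, apparently because they have so much to spare.

Our Thr899 band could be as uninformative as their growth. It can stay strong when A-92 has already stopped GCN2 phosphorylating eIF2α, perhaps because self-phosphorylation needs very little activity. We would then overshoot. This particular drug can raise phospho-eIF2α on its own at around 20 µM, so our supposedly inhibited cells might mount the very response we meant to remove, and real targets would look independent of GCN2.

The plan isn't ready. Findings differ between labs, so I'll have the pilot test this in our cells. It needs vehicle and 1.25, 2.5, 5, 10 and 20 µM, each with and without UVC, harvested at two hours. I'll quantify phospho-eIF2α (Ser51) against total eIF2α, alongside a GCN2 knockdown, which should also suppress the induction. We'll sequence at the lowest dose that prevents the rise and leaves unstressed cells at baseline, even if Thr899 hasn't faded.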